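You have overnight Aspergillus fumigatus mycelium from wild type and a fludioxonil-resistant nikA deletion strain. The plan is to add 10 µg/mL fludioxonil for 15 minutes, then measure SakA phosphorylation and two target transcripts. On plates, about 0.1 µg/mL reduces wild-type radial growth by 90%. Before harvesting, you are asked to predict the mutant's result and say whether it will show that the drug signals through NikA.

Expect partial induction in the mutant. To see why, picture the measured response as arising from two inputs, one through NikA and another that matters only with excess drug. Deletion removes the first. Resistance tells you nothing certain about the second, because prolonged growth and acute signaling are separable.

The comparison therefore isolates NikA only where the second input is negligible. Locate your dose using the concentration that inhibits wild-type growth by 90%:

Relative dose = concentration / IC90 = 10 / 0.1 = 100.

At that excess, both inputs can contribute, making NikA look less important than it is. Add vehicle, 0.1 and 1 µg/mL treatments for both strains. Expect wild type alone to respond at these two doses, and judge dependence there.

A response is also measured from a baseline, and resting phosphorylation can be elevated without NikA. Compare both readouts with each strain's vehicle control and with untreated wild type.

The bypass mechanism is unknown, and hundredfold is no fixed boundary. Plates only approximate liquid sensitivity, so titrate again whenever medium, culture age or exposure changes.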